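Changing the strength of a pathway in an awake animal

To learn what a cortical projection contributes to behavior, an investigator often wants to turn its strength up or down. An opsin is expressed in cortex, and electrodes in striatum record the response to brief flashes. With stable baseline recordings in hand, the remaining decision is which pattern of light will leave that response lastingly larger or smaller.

Make this choice by testing, because patterns that work in slices succeed in some awake preparations and do essentially nothing in others. In the mouse orbitofrontal projection to dorsomedial striatum, expect little from cortical theta-burst or 5 Hz stimulation, but strong depression from five minutes at 60 Hz. The evidence is limited and laboratories' results differ, so verify even this locally.

Compare several patterns the opsin can follow with time-matched controls given only test pulses. Record for 30 minutes before and after induction, measuring peak-to-peak amplitude over the 100 ms following each pulse. Retain electrodes whose baseline responses significantly exceed the amplitude in the 100 ms before it.

Express each minute as 100 × amplitude / mean baseline amplitude. Plasticity is the stimulated group's change minus the controls' change, a subtraction that removes drift. Average within animals before calculating a confidence interval.

Before accepting a null result, confirm evoked spiking and shift the response with a positive control. Monitor movement throughout, and remember that altered cortical excitability can also change a field potential.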